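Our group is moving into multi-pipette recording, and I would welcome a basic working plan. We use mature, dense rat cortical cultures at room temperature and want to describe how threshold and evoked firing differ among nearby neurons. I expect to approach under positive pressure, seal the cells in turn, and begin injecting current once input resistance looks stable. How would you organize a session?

The most important change is to leave 10 minutes between your last seal and your first measurement.

In these cultures, the approach is itself a stimulus. Fluid leaving the tip and indentation of the membrane open mechanosensitive channels, producing a calcium plateau that starts before you touch the cell. It extends over hundreds of micrometers and recruits around a third of the neighbors, with a lot of variation. A minute or two afterward, those cells have thresholds some 2 mV lower, and any that fire repetitively respond faster in rate to injected current. Your schedule would mix these temporary differences with the natural ones you want to describe. Input resistance shows no clear change, so disturbed cells would pass your readiness test.

Here is the sequence I would use:

1. Choose all the cells in the group before you begin, so that sealing is finished ahead of measurement.
2. Approach the first, indent it, release pressure and seal with weak suction. Record the time.
3. Repeat for the others, resetting a single timer at each seal.
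4. Leave out any cell with membrane injury or premature break-in. Sealing a replacement resets the timer too.
5. Let the timer reach 10 minutes. Threshold and evoked firing return to about baseline over 5-10 minutes, but the minimum adequate delay is unsettled, so use the upper end.
6. Run your current injections on the whole group before bringing in another pipette.

Two shortcuts may tempt you. Putting bath solution in the pipette does not prevent the plateau, because the trigger is mechanical. Lowering the pressure probably shrinks it, but the consequences for excitability and seal success are unknown, so it cannot replace the delay.

Build a 10-minute countdown into your acquisition protocol, restart it at every seal, and inject the first test current when it ends.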